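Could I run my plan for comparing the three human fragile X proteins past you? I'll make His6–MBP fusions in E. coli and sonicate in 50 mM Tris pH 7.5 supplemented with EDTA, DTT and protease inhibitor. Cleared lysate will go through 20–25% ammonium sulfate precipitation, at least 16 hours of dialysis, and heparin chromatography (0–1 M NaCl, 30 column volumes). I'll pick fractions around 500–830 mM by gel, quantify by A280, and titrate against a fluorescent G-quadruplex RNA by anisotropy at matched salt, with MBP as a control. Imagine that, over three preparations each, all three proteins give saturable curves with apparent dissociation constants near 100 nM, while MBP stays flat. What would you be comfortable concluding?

My first thought is whether bacterial RNA could follow these proteins through, since it would inflate A280 and occupy binding sites. They probably will pick some up in that low-salt lysate. But heparin competes for their RNA-binding surfaces, and a long gradient with elution at 500–830 mM salt should separate most of it. You'll see the A260/A280 ratio when you quantify anyway, and I wouldn't expect enough carryover to change the comparison.

The fractions will differ in salt, but you're matching that in the assay. Flat MBP tells me that the binding comes from the fragile X portions, and three preparations each make a lucky batch unlikely. With the usual few nanomolar of probe, a midpoint near 100 nM reflects affinity, with little depletion of free protein.

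I'd be comfortable concluding that all three proteins bind this G-quadruplex RNA with similar apparent affinities, around 100 nM under your conditions, with no difference resolved beyond the scatter between preparations.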